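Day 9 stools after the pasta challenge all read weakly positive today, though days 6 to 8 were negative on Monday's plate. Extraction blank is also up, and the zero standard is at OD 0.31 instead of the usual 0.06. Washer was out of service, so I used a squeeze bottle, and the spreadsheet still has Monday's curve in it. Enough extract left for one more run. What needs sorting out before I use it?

Fix the washing first. A raised zero and blank point to residual conjugate, so treat today's plate as invalid.

1. Use the repaired washer or a multichannel, with fresh buffer, about 300 µL per well and the kit's full wash count. Soak for 30 seconds and tap out firmly each time.
2. Test a strip with zeros, the extraction blank and a standard, without samples. If the zero stays high, replace the substrate, then the conjugate and diluent. If only the blank stays high, suspect extraction contamination and re-extract from stool.
3. Remove Monday's curve from the spreadsheet, since it turns extra background into apparent gluten. If today's sample ODs sit near 0.31, they're probably negative.

Once the zero is back near 0.06, run the extracts in duplicate with their own standards and controls.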